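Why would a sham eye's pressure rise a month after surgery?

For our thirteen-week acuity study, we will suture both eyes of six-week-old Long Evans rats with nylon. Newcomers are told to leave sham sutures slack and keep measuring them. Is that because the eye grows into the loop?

Growth alone cannot explain it. About half of snugly sutured eyes become hypertensive within three to five weeks, even after growth plateaus, and without angle closure. The cause is unsettled: gradual tightening could raise episcleral venous pressure, or scarring around the buried passes could obstruct drainage.

1. Leave visible gaps beneath the suture, because loose ties fail less often.
2. Measure awake pressure weekly through week thirteen, because some still fail, and readings catch either cause.
3. Exclude sham eyes unless at least 80% of readings are below 20 mmHg, because hypertensive controls lose acuity.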